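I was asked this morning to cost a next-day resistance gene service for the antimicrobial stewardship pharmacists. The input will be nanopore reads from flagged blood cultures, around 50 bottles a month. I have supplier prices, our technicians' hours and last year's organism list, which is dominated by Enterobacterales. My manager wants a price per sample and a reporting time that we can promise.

Both figures depend on flow cells surviving, so I must settle extraction first. Should I budget for host depletion? A 5 Mb genome at 25× needs 125 Mb of bacterial sequence. Cultured broth is usually only a little over one-third human, making that about 200 Mb in total. Perfect depletion would thus save a factor of 1.6. It can also produce dirty DNA that ruins the run, costing me a flow cell and every deadline on it.

I'll price direct extraction instead: 1–1.5 mL of unprocessed broth into QIAamp BiOstic Bacteremia, with its inhibitor removal, followed by fluorometry and absorbance readings. I'll include 1.8× AMPure XP cleanups for A260/230 under 2.2 or A260/280 under 1.8, and exclude extracts that stay impure. Each run takes up to about twelve samples at 200 ng apiece, and software discards the human reads.

I'll provisionally allow 20 sequencing hours, plus preparation and batching, and retain susceptibility testing. These expectations may not transfer between hospitals, so I'll measure our host fraction and pore survival before promising anything.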